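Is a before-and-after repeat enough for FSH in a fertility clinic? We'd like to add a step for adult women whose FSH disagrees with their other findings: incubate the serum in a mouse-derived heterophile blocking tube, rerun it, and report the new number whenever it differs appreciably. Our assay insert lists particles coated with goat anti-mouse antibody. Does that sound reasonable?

A change doesn't tell you which number is right. Scantibodies tubes create false LH increases on the DxI 800 in a sizeable minority of children with questionable results, some reaching tenfold to fortyfold, possibly through the blocker's mouse antibodies reacting with anti-mouse complexes on the particles. Those treated sera hardly shift on a Cobas e601. Adult FSH won't necessarily do the same, but with that insert I'd try a differently designed platform before relying on your blocker.

Run each woman's serum, with and without treatment, on both systems. Look at her four numbers individually, allowing for the normal method difference. A blocked result that has risen well above the other system's readings must not be reported as corrected.

Before adopting the tubes, also split a dozen or so low-FSH leftovers, including unsuspicious ones, between blocking and plain tubes for one hour, then assay them. If even one repeatably doubles with blocker alone, drop the proposed step and use the second platform. Otherwise keep the tubes, and release increases only after that platform confirms them.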